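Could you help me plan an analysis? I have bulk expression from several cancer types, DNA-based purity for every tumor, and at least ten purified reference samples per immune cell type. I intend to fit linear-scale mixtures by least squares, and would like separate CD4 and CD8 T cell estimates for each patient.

Work within each cancer type. Choose immune genes that fall with purity (r ≤ -0.2, P ≤ 0.05), batch-correct tumors and references together, and build median profiles. Keep only one of any profiles correlated at 0.9 or above, and discard every reference's top 1% of signature genes. Then minimize Σ_g (Y_g − Σ_c f_c X_gc)², where Y is tumor expression, X is the reference, and abundances f are nonnegative.

The crucial step comes next. A gene can be modest in references yet enormous in tumors, and a tenfold residual counts a hundredfold. Such genes trade CD4 signal against CD8, mimicking biology.

Correlate the two estimates across patients. If Pearson r ≤ -0.3, take each tumor's most expressed remaining signature gene, exclude all of these from both matrices, and fit again. Continue until r exceeds -0.3, and use those estimates.

Record both correlations and the excluded genes. Better accuracy is unproven, so compare with subset staining. If markers run out or the anticorrelation remains, report combined T cells. Never read the coefficients' quotient as a cell ratio.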